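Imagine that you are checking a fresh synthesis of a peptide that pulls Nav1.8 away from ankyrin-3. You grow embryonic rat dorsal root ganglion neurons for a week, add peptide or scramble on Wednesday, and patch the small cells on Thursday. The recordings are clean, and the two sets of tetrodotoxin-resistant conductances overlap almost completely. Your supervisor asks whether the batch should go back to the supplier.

Sending it back could mean rejecting perfectly good peptide. Your neurons were resting, and breaking this interaction measurably lowers conductance only in sensitized or injured cells. The likely reason is that ankyrin keeps newly recruited channels from being internalized.

So repeat Wednesday's treatment, and on Thursday give each test coverslip 250 µM 8-Br-cAMP for half an hour at 37°C, right before patching. The supporting evidence is modest, so keep some scramble cells unstimulated and confirm that cAMP raises conductance. Only then judge the batch, comparing stimulated peptide against stimulated scramble.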